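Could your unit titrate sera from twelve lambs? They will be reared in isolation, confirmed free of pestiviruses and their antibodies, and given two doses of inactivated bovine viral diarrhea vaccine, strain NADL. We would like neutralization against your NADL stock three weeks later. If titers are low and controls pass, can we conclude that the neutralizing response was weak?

You are relying on a single test strain, and a narrow detector can make an unfamiliar variant look absent. A short PCR target, for instance, misses papillomavirus genome breaks lying outside it. Likewise, sheep antibodies to an ovine relative of classical swine fever virus react weakly with genotype 1 of that species, and can be mistyped as border disease unless genotype 2 is included.

That error requires a difference between what raised the antibodies and what tests them. Your lambs will have met only NADL, the very strain in our assay. Low titers would therefore mean a weak neutralizing response to the vaccine. Send the sera, and we will run the ordinary endpoint titration against NADL alone.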